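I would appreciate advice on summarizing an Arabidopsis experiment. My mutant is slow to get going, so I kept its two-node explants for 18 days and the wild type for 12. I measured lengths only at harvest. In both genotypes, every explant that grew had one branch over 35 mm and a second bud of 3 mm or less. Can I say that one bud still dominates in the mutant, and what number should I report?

Lengths like these arise when one bud grows out and the other stays suppressed until harvest. Final measurements become ambiguous if the leader stops and its partner catches up, leaving two substantial branches. Your smaller buds never passed 3 mm, so no catch-up occurred, even over 18 days.

Go ahead with the endpoint relative growth index, dividing the longer length by the combined length for each explant that grew. Yours will all exceed 0.9, where 1 is complete dominance. Give the percentage that grew separately, and conclude that one bud dominates in both genotypes.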